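Separating plasma by size is meant to show how much apolipoprotein F rides on LDL, a cholesterol carrier. I read that over many months, even at −80 °C, the protein detaches, so old samples understate what was originally bound.

Likewise, phosphate-free troponin protein soaked into heart muscle overnight can end up with unexpected phosphate, probably from the tissue's own enzymes, and needs stripping before use. Both measurements partly record what happened during the wait.

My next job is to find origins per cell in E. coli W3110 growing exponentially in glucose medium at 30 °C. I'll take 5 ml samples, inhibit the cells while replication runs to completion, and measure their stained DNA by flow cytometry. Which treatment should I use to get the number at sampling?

This also puts hours between sampling and reading, during which unchecked reactions accumulate products. My equivalent of detached protein or added phosphate is newly fired origins, which would inflate the count. Unlike phosphate, they can't be removed, and unlike the detached protein, they form no telltale peak. Prevention is my only option.

Chloramphenicol stops translation almost instantly, yet can allow initiation for longer than rifampicin, probably by sparing transcription. Even a tidy histogram then gives only an upper bound. I'll use 300 µg/ml rifampicin with 36 µg/ml cephalexin, allowing four hours and extending that if the profile is still changing. The excess can be about a quarter at 37 °C, but findings vary among laboratories, and at 30 °C it is only a suspicion. I'll test it by dividing one culture between the drugs, with cephalexin in both.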